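Anyone powdering dried root in a magnetically driven cryogenic mill would assume that faster means finer. Yet the highest rate can give coarser particles, possibly because the impactor is pulled back in mid-stroke. Running the mill for longer does not make up the difference.

Someone enriching sample-specific sequences by subtractive hybridization might similarly prolong the first annealing. That consumes the single strands required by the second, and the library can vanish, with extra PCR cycles no dependable rescue. Both workers have passed an optimum, and carrying on longer is a poor answer.

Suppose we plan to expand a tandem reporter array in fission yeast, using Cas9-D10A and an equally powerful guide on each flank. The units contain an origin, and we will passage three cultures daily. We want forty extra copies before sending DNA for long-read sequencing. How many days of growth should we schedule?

Any timetable here rests on the rate at maximum drive. When that drive lies beyond the peak, forecasts built from its components come out too hopeful. Our nicks are the mill speed or the first annealing, and extra passages are the extra grinding or PCR. In budding yeast, two strong nicks can be less than additive or wholly unproductive, possibly through simultaneous breakage. For fission yeast this is only a suspicion, but if it holds, we will sequence too early or wait indefinitely.

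So settle the pairing before the date. Measure each guide alone at its real position. Then compare the planned pair with one strong guide plus a moderate partner, at a third to half its rate, and plus a weak partner. Use triplicates and a no-guide control for about three days. If the budding yeast behaviour carries over, an unequal pair should win. Divide forty by the winner's gain per generation, and convert that to days using its measured growth.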